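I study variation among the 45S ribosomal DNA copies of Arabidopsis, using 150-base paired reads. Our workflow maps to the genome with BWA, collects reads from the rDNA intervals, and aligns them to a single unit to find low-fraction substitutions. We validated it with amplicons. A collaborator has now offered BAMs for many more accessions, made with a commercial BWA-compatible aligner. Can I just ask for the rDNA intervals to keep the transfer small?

A short read from a long repeat can fit several genomic locations almost equally well, so its placement depends on the aligner, settings, and reference. Your collaborator's pipeline has therefore already chosen what those intervals contain. Aligning them to one unit cannot bring back reads assigned to rDNA-like fragments elsewhere, and reads wrongly drawn in from such fragments can look like rare substitutions.

Ask for the raw reads or the complete BAMs. Group the BAMs by read name, convert them to paired FASTQ, and map everything to the whole genome with exactly the BWA version, options, and reference you validated. Only then extract, using strict boundaries and keeping multimappers. Flag positions where the reference copies differ as possible artifacts.

Compatibility with BWA does not guarantee your validated accuracy. The warning rests on limited experience with human LPA, and the size of any loss in your plants is unknown. To check, obtain a few full datasets and process them both ways. Accept the small transfer only if the calls match.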